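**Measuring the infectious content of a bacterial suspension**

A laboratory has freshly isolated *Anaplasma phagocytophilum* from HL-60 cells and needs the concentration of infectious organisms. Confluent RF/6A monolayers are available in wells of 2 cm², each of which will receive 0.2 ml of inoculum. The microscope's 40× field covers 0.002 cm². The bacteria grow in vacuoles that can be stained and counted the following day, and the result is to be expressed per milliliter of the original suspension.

Because these vacuoles do not fuse, each records one infectious unit for as long as it stays full. From about 18 h, however, exocytosis empties primary vacuoles and scatters bacteria that form small secondary ones. A plate simply incubated for 26 h therefore gives a count roughly fourfold too low, an approximation that must not be used to correct the result. Exocytosis depends on bacterial protein synthesis and can be arrested with chloramphenicol once the vacuoles are large enough to count.

1. Prepare two twofold dilution series and inoculate without delay, as infectivity falls by about half within an hour in medium at 37°C. Record this as time zero.
2. Centrifuge the plate for 3 min at 1,000 × g and allow 1 h for infection.
3. Rinse twice with warm buffer, supply antibiotic-free medium, and incubate at 37°C in 5% CO₂.
4. **Add chloramphenicol to all wells at 16 h, to a final 105 µM (34 µg/ml). Do not remove it before fixation.**
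5. At 24 h, apply ice-cold methanol for 10 min. Fixation at 26 h is also acceptable.
6. Stain with DAPI and an antibody to P44. Select wells with under 50 double-positive vacuoles per field and average four fields per dilution.
7. Multiply the mean by the ratio of well area to field area and by the fold dilution, then divide by the inoculum volume in milliliters.

Here the area ratio is 1,000. A hypothetical mean of 20 vacuoles at a 16-fold dilution would give 20 × 1,000 × 16 ÷ 0.2, or 1.6 × 10⁶ infectious units/ml.

In a valid assay, each dilution yields half the preceding count. Parallel wells fixed in paraformaldehyde should show full, vimentin-outlined vacuoles beside the nucleus that lack the late marker APH_0032. Clusters of single-bacterium vacuoles, or empty APH_0032-positive ones at the cell surface, suggest that arrest was late or ineffective.

The timings derive from a single strain in RF/6A cells. For another strain or host, test hourly supernatants on fresh monolayers and schedule the drug about two hours before progeny first appear.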